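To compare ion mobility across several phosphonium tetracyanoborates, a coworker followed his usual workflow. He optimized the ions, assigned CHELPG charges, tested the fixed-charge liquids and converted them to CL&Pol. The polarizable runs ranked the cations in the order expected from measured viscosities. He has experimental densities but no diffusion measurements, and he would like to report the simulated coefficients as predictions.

Rerun with atomic dipole moment corrected Hirshfeld (ADCH) charges on the anion, changing nothing else at first. With induced dipoles present, CHELPG tetracyanoborate can cluster and leave both ions about four to seven times too slow. Neither the cation ranking nor a satisfactory fixed-charge test excludes this.

Obtain the corrected charges from the optimized anion's wavefunction in Multiwfn. Give all carbons their mean value, do likewise for the nitrogens, and make the total exactly −1. Add Drudes afterward, preserving each atom's net charge.

Next, read the pair coefficients. Only cation–anion Lennard-Jones well depths should be scaled. Weakening the like-ion pairs as well gives an underdense liquid that diffuses an order of magnitude or more too quickly.

The basis for this choice is narrow and confined to 298 K, so he should verify it. He can compare densities with experiment and look for anion–anion contacts that grow on polarization. Lacking diffusion data, he should also simulate a bis(trifluoromethylsulfonyl)imide analogue known to be more viscous. His tetracyanoborate ought to diffuse faster.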